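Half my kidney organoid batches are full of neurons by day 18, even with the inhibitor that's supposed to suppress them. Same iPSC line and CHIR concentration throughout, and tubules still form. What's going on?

My best bet is variable early patterning. The same CHIR concentration acts differently depending on cell density and starting state, and cells that miss mesoderm commitment can become neural while the rest still make tubules. Seed counted single cells from cultures at consistent confluence, keep CHIR timing exact, and use single-use aliquots.

The inhibitor may also come too late or have lost activity. If it's the TrkB inhibitor K252a, it limits neuronal expansion or survival but won't correct the earlier fate choice. The other candidate is partly differentiated starting iPSCs, so check whether bad batches track with passage or medium lot, and thaw an earlier vial if they follow passage.

To separate these, stain spare wells for TBXT and SOX2 at the end of CHIR, then SOX2 and PAX6 around day 7. Early neural patches in batches that later go bad implicate induction or the starting cells. If good and bad batches look alike then, try fresh inhibitor, started a couple of days earlier.

For the next run, I'd test three seeding densities against your usual CHIR dose and 1 to 2 µM either side, scoring MAP2 alongside nephron markers at day 18. If the variation persists, use the day 7 stain to drop bad batches early.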